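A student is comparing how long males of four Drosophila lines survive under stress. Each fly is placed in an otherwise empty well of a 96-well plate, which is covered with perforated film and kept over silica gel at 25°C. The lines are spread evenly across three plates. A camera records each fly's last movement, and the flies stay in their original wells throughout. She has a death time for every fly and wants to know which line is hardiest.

Start from what can kill a fly in a well. For line g at time t, write the death rate as

h(g, t) = b(g, t) + w(g, t, a),

where b comes from the condition under study and w from accidents in a plate of age a.

In assays lasting weeks, moist food under film supplies water that condenses into droplets, which appear to kill flies. Then w grows with a. Because lines differ in susceptibility, w does not cancel when they are compared. Replacing plates every 2–3 days keeps a small, whereas larger wells leave the water source in place and do not help.

These wells, however, contain no food and stand over silica gel. Droplets cannot accumulate, so w is effectively zero and h = b. Transfers would only interrupt the exposure.

The ordinary analysis therefore follows. For each line, compute the Kaplan–Meier curve by multiplying successive values of (1 − d/n), where d flies die among n alive just beforehand. Compare lines with a log-rank test stratified by plate, and read longer survival as greater desiccation resistance.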